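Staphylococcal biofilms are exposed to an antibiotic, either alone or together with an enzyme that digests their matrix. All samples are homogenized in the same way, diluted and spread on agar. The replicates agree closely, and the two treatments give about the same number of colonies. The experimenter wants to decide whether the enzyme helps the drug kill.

Question 1. Do equal counts rule out a benefit?

No. CFU equals viable cells divided by viable cells per colony-forming particle. Splitting clumps that withstand homogenization raises counts and can conceal killing.

Question 2. Which controls are missing?

Add vehicle and enzyme-only arms. A higher count with enzyme alone suggests dispersal, although an unchanged count cannot exclude it.

Question 3. What would settle the matter?

Inspect the plated suspensions. If clumping differs, wash out the drug, gently disperse every arm without losing viability, and replate. Equal counts at matched particle sizes mean no detectable extra killing.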